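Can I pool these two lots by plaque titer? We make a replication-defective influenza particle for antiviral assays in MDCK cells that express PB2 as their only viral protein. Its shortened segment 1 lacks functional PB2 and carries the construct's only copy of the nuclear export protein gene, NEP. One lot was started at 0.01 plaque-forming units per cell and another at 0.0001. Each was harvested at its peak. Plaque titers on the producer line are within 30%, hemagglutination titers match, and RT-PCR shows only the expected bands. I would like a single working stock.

Best answer: Yes, you can pool them and dose by plaque titer.

There is a situation in which that would be a mistake. If the producer cells supply everything the shortened segment would otherwise contribute, particles can grow and form plaques without it. At very low multiplicity, where early infections are solitary, such particles probably multiply. The harvest can then have a normal titer but little interfering RNA.

Your segment 1, however, holds the only NEP gene, and your cells supply only PB2. A particle without that segment cannot export its new genomes efficiently from the nucleus, so it cannot establish a spreading lineage or a plaque. Growth selects for the segment at either multiplicity, and plaques report its presence.

Proceed in the usual way.

1. Thaw an aliquot of each lot and titrate them side by side on the producer line, in triplicate. Plaque assays can vary by 40–50%, so your present gap is unremarkable.
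2. Calculate each titer as plaques / (dilution × inoculum volume in mL), writing the dilution as a fraction. Use wells with clearly separated plaques.
3. Confirm that each lot has passed your normal release checks, including sterility and absence of plaques on cells without PB2. Your RT-PCR already covers obvious new deletions.
4. Combine the lots on ice, mix gently, and freeze single-use aliquots at −80 °C. The expected titer is (V1 × T1 + V2 × T2) / (V1 + V2), where V is volume and T is titer.
5. Titrate a thawed aliquot of the pool and put that value on the label.
6. Calculate the volume for each experiment as cell number × desired multiplicity / titer, and include your normal assay controls.

The difference in starting multiplicity gives you no reason to add a screen for segment loss or to discard either lot.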